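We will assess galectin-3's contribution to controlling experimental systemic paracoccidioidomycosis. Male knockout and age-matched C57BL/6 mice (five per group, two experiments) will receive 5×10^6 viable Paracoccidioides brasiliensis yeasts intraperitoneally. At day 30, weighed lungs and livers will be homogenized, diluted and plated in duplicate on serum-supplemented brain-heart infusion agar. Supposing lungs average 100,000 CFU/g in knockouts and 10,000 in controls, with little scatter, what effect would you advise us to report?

Report a tenfold (1 log10) higher lung fungal burden in knockouts at day 30, supporting a contribution of galectin-3 to controlling this infection in male mice.

The groups share age, sex, inoculum and plating method, and the scatter is small. Paracoccidioides yeasts clump and plate imperfectly, so CFU underestimate cell numbers, but that applies to both groups and is unlikely to create a tenfold gap. Analyse log-transformed counts with each mouse as one observation, averaging duplicate plates and including experiment as a block. Show all ten mice per genotype, give the ratio of geometric means with its 95% confidence interval, and report the liver results separately.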